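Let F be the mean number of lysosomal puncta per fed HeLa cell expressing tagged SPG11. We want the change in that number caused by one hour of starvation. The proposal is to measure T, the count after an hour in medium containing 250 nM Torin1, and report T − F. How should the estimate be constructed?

Measure S, the count in cells actually starved, alongside F and T. The target is S − F, so substituting T − F requires T = S. Puncta reflect protein bound to lysosomes, and in these cells starvation recruits SPG11 while Torin1 removes it. Hence S > F > T, and the substitute has the wrong sign.

Obtain S by washing three times and incubating for 1 h at 37°C in PBS with calcium and magnesium. Co-stain mTOR in all groups and count at one threshold. Report S − F for starvation and T − F for the drug.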